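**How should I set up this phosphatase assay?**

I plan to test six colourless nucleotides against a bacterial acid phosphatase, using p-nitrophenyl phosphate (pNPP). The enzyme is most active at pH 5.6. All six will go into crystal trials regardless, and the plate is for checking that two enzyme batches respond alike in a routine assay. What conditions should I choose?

**Best answer**

Absorbance by test compounds is the usual worry, but colourless ones won't obscure a yellow product.

This resembles a riskier job, in which compounds are judged under one condition and discarded for all others. An effect can change with the conditions: a ligand can stimulate an acid phosphatase at its optimum yet inhibit it at pH 8, for unknown reasons. Losing an inhibitor that way, however, requires the assay to reject something. Yours only compares batches, and all six compounds go forward.

So work at the optimum. Use 50 mM acetate at pH 5.6, 15 nM enzyme, 1 mM pNPP and 100 µM compound. Within the linear period, stop 60 µL in 100 µL of 3 M NaOH and read at 405 nm. Subtract blanks, divide by each batch's vehicle rate, and compare the batches.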